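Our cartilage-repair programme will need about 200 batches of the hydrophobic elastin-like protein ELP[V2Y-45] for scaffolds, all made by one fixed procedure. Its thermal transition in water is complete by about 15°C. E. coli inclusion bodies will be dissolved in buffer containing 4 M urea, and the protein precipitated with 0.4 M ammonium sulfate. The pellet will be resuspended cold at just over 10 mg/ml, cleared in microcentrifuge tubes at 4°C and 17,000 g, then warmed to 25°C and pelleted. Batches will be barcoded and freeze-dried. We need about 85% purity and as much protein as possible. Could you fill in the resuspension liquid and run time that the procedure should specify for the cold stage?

The usual cold spin, ten minutes or more in buffered saline, suits elastin-like proteins whose transition lies far above 4°C. They dissolve completely, so extra spinning removes debris without costing product. Here the transition is already complete by 15°C in water, which means it begins lower. At over 10 mg/ml, with tyrosine-rich chains and ammonium sulfate carried over in the pellet, I cannot assume that everything is dissolved at 4°C. Some product may remain as aggregates and leave with the discarded pellet.

Saline would lower the transition further, so it is a poor choice. Keeping 4 M urea would help dissolution, but it would also keep contaminating inclusion-body proteins soluble, defeating the clearing step. It would raise the transition too, jeopardising recovery at 25°C without added salt, and leave urea in the material for freeze-drying. Water gives me the most cold solubility I can get while preserving the warm precipitation. Its lack of buffering matters little for a largely uncharged repeat sequence.

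That leaves time as the way to separate coarse contaminants from fine product aggregates. At 17,000 g in cold water, a half-micrometre particle with a density near 1.2 g/ml crosses about three centimetres in roughly two minutes. A similar particle of 100 nanometres needs around forty. These sizes are illustrative, but they show that a microcentrifuge tube clears of coarse debris quickly, while a longer run increasingly collects small aggregates. A long run also gives the sample more opportunity to warm and coalesce.

A short spin will leave some fine contaminants, but I need only about 85% purity, and soluble impurities will mostly stay behind when the product is pelleted warm. Extra clarification is unlikely to repay the lost yield.

I will specify ice-cold ultrapure water and a 2-minute spin at 17,000 g and 4°C, using a prechilled rotor and transferring the supernatant immediately. I am fairly confident about water and moderately confident about the exact time and resulting purity. Product loss during longer spins is a plausible risk that I have not measured.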